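Take a living thing out of its usual circumstances, and it will often fall to a challenge that it used to survive.

Wheat breeders meet this with bunt, a fungal disease. Lines that resist it in the field can fail after lengthy artificial chilling and greenhouse growth, probably because the cold undermines some defences and favours infection. Good resistance genes then get rejected.

Biosafety staff meet it when disinfecting samples. Without heat, the detergent SDS works well against free hantavirus, but can leave infectious virus in cell samples. Thick cell debris may protect the virus, or the detergent may be spread too thinly.

The mechanisms need not be related. In each case, tolerance measured in one setting fails to carry over to another. Consider that when reading the following plan.

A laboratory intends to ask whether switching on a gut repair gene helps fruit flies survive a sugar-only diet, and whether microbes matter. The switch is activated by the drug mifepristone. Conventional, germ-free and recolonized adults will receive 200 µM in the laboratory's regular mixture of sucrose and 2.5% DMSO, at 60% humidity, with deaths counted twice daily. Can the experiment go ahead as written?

Germ-free flies are this plan's greenhouse wheat, or its free virus, and the solvent is an unintended challenge. Deaths from it could mask the gene's benefit, suggesting that repair only helps when bacteria are present. Breeders can go back to the field, but this laboratory needs its artificial animals, so it must soften the exposure.

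The relevant fact, still unexplained, is that 2.5% DMSO can by itself kill germ-free adult flies even though ordinary flies tolerate it. Retaining that level for consistency, with a solvent-free control attached, risks documenting a wasted experiment. The laboratory should instead use about 0.25% in every group, which means 250 µL of fully dissolved 80 mM stock per 100 mL. The evidence for that level is limited, and restoring bacteria is no guarantee of safety. Each of the three groups therefore needs its own comparison of solvent-only and solvent-free food, over the full duration, with a further reduction for all if any shows excess deaths.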